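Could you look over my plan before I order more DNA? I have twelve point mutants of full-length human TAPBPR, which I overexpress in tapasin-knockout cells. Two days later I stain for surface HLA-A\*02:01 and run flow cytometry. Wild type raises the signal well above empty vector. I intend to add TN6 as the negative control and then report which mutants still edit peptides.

Change the membrane anchor first. Full-length TAPBPR stays mostly in the ER and Golgi, where it probably chaperones nascent MHC-I. Even TN6, which cannot bind folded MHC-I, rescues HLA-A\*02:01 in that format, so your defective editors could look healthy.

1. Fuse the wild-type and TN6 luminal domains to the HLA-G transmembrane domain, which lets them reach the cell surface.
2. Run both chimeras beside their full-length versions and empty vector.
3. Within each format, calculate (mutant − vector)/(wild type − vector) from the fluorescence. Expect TN6 to score high when full length and near zero as a chimera. If chimeric TN6 still rescues, do not read the signal as editing.
4. Once the controls behave, test your twelve mutants as chimeras. Measure total and surface TAPBPR too, since expression or trafficking problems can hide an active protein.
5. Confirm your main conclusions by fluorescent peptide loading with purified ectodomains.

The TN6 contrast rests on overexpression in one cell line, so let the pilot establish whether it holds in yours.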